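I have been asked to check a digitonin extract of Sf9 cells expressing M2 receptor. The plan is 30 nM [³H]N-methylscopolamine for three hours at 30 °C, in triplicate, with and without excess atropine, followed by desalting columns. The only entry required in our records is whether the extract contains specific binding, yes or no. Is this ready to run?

Ligand carried along in detergent micelles is the obvious worry, but the atropine tubes account for that. What makes me pause is that one early reading represents a mixture that may still be changing. When a slow adjustment follows a fast response, such a reading can be far from the final value.

That applies to this extract. Binding crests at around 20 minutes and sinks to a plateau by 9 hours, probably because sites move to lower affinity. For a Kd or capacity I would need about 15 hours, since three would overstate equilibrium binding.

To mislead me, though, the drift would have to change my answer, and I am only recording presence or absence. An extract without functional receptor has no specific binding to overshoot. One with receptor binds at the peak, on the way down and at the nonzero plateau. The entry is the same wherever I catch it.

I will run the three hours as written and record yes if total binding clearly exceeds the atropine blanks.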